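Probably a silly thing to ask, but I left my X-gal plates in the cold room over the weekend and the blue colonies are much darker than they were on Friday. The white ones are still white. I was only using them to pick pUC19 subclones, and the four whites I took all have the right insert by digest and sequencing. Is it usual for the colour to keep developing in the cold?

Yes, that's completely normal. Beta-galactosidase keeps working slowly at 4 °C, and the released product continues to oxidise into insoluble blue pigment, which builds up in the colony. Your four clones are confirmed by digest and sequencing, so carry on with them.

It's worth doing on purpose next time, since a few hours or a night in the cold makes pale blues easier to tell from true whites before you pick.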